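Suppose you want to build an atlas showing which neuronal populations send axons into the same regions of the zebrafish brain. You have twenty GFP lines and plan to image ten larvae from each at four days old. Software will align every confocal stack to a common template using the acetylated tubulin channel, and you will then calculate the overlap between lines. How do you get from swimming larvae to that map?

Your overlaps depend on seeing whole brains, but eyes and jaws hide the sides and underside. Dissecting two hundred paraformaldehyde-fixed larvae would take about two working days. Instead, fix in 2% trichloroetic acid's place-holder-free form, trichloroacetic acid, wash, and give them 10–20 minutes in 1 mg/mL collagenase. Rinse as they begin to disintegrate, swirl gently, and the brains drop free. Antibodies against GFP and acetylated tubulin work well, though some antigens and bright-field detail fare badly. The evidence is only qualitative, so confirm that tracts are continuous before you align anything.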